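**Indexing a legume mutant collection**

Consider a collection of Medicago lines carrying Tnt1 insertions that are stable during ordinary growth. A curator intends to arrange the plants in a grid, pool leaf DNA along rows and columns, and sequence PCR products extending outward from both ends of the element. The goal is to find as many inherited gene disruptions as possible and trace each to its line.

Demanding two junctions and typical abundance can be costly. In maize Mutator nested-PCR libraries, roughly a quarter of sites show one end and insertions differ several hundredfold, although counts for one insertion detected in both pools usually agree within twofold. Tnt1 need not match this, so measure its end bias first.

Using opposite leaves for rows and columns, call sites present, by either end, in exactly one of each. Check about 20 weak or one-ended calls against 20 strong, two-ended calls by locus-specific PCR, each in several siblings. Retain them if confirmation is comparable, and otherwise raise the read minimum.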